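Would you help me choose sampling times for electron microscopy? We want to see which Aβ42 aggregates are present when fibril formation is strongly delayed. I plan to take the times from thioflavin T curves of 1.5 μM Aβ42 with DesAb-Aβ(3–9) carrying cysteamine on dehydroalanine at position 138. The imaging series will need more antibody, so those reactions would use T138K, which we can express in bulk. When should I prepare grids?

Most people would read the lag, midpoint and plateau off the adduct's curve and sample the T138K reactions at those times. But T138K lacks the adduct's extra inhibition, even if put through the same chemistry. Aggregation would run ahead of your schedule, and a grid labeled as lag phase could show a much later stage.

1. Use chemically modified antibody for both timing and imaging. Choose captamine at 138, which inhibits more strongly than cysteamine. An encoded version is acceptable only if it matches fresh adduct directly, without treatment and at equal concentrations.

2. Incubate reduced cysteine precursor at 75–100 μM with 500 equivalents of solid 2,5-dibromohexanediamide (pH 8, 37°C, 5 hours). Remove the excess by spinning, add 500–1,000 equivalents of captamine, and verify both products by LC-MS.

3. Record unseeded curves with 0.75 μM of this batch, alongside the parent at the same concentration.

4. Set each antibody's schedule from its own curve. Using those same batches, prepare grids halfway through the lag, at half-maximal fluorescence and at the plateau.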